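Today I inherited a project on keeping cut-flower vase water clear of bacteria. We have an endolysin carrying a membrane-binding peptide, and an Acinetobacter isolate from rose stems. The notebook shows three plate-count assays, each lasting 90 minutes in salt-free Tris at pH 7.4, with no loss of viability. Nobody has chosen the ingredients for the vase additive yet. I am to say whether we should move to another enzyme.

All three negatives share one buffer at one pH. Such fusions can seem inert there yet kill in HEPES, or in slightly more alkaline Tris, so those repeats cannot settle this. I will compare Tris with HEPES, both 20 mM, at both pH 7.4 and 8.0, plating neutralized samples after 0, 1, 3, 6 and 12 hours. Each condition gets its own storage-buffer control, and my measure is log10(control CFU/treated CFU). I will switch enzymes if nothing kills. Any reproducible killing still needs testing in real vase water at room temperature.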